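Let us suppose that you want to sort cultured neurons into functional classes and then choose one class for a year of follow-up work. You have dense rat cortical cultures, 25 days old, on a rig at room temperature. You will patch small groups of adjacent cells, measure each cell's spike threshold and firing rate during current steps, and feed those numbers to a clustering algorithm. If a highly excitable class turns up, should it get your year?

That depends on when you recorded, because your pipette can create such a class. In these cultures, approaching and indenting a neuron under pressure mechanically triggers a calcium plateau that reaches roughly a third of its neighbors. A minute or two later, those cells have lower thresholds, and the repetitive spikers fire faster. Screening on input resistance will miss them, since it shows no clear change. Given time, they return to about baseline. So restart a timer at every seal, wait 10 minutes before measuring any nearby cell, and cluster only recordings collected that way.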